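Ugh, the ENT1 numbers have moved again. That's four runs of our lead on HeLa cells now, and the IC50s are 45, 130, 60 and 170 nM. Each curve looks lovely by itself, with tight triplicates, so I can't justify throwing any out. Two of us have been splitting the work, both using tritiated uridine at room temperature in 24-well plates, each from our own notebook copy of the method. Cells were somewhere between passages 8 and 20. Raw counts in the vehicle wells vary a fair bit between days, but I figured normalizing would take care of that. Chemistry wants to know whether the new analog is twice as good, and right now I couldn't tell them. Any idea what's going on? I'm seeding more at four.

My bet is that your two copies of the method have drifted apart. The values fall into two pairs, 45 and 60 versus 130 and 170, so check whether those sort by operator. Before four, compare the notebooks for uptake time, inhibitor preincubation, total uridine concentration, stopping method and dilution scheme.

Uptake time is my first suspect, because ENT1 equilibrates quickly and running beyond the linear phase makes inhibitors look weaker. Shorter preincubation or uridine near or above Km can do the same. Next come separate stocks or compound sticking to plastic in aqueous dilutions. If the results don't sort by person, look at cell density and passage, especially if high vehicle counts go with high IC50s. Normalizing rescales a curve but can't correct these shifts, and tight triplicates only show precision within a day.

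At four, seed everything from one flask of your lowest passage, at about 100,000 cells per well for tomorrow, with enough for a time course and two curves each. Run the time course first, from 15 seconds to five minutes, and choose a clearly linear point, probably a minute or less. Agree on one written method with a 20 to 30 minute preincubation, a fixed uridine concentration around 1 to 10 µM, matched DMSO and rapid ice-cold washes containing 10 µM dipyridamole. Subtract background measured with dipyridamole, and include 100 nM NBMPR wells to check the ENT1 share, since HeLa cells also have ENT2.

Then each make a dilution series and both test both. If the difference follows the series, remake the stock and dilute in DMSO. If it follows the person, watch each other's timing. If it disappears, keep that method and a narrow passage window.

Tell chemistry that you can't resolve twofold yet. Run lead and analog side by side on three or four days and report the geometric mean IC50 ratio with its confidence interval, which cancels much of the daily drift.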